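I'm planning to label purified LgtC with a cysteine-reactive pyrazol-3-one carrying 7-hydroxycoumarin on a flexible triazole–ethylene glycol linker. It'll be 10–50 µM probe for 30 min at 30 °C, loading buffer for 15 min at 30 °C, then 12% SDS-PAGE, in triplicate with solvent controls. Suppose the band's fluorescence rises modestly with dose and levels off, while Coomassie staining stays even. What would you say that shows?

Fluorescence that travels with LgtC through SDS-PAGE indicates covalently attached probe, since free dye should separate from the denatured protein. Even Coomassie staining argues against unequal loading or protein loss.

A plateau is reasonable for these amounts. Assuming a few micromolar protein, 10–50 µM probe is in excess. An illustrative rate constant of 100 per molar per second gives roughly 83% reaction at 10 µM in 1,800 seconds, and over 99% at 30 µM. A modest rise followed by levelling is thus what filling a limited number of sites would produce.

Thiol addition could alter the dye's brightness. However, the linker separates the reactive pyrazolone electronically from the coumarin, and 7-hydroxycoumarin itself is a poor electrophile. Any constant change in brightness per adduct would also scale every lane equally, without creating a plateau. Quenching severe enough to hide labelling conflicts with the visible band.

The loading step could allow further reaction or some reversal. If the buffer contains roughly 100 mM thiol, it outnumbers the probe at least 2,000-fold and should scavenge it before newly exposed cysteines react. It might strip some adduct, but the mild, identical treatment should remove a similar fraction in every lane. Without thiol, some labelling could occur after unfolding.

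The likeliest reading is that the probe labels LgtC covalently and dose-dependently, with the available reactive sites approaching saturation within this range. The lowest plateau concentration is a sensible working dose. Identifying the cysteine or the number of labels per protein would require mass spectrometry or a cysteine mutant.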